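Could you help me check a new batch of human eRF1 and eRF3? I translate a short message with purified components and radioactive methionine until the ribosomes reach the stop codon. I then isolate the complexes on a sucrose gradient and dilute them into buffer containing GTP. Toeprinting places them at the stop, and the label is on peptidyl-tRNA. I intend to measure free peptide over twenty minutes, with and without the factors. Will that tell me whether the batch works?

Yes, that comparison should answer your question directly.

Leaving out release factors can mislead when a complete translation mixture runs for hours. There, a mismatched aminoacyl-tRNA can apparently decode the stop, yielding a longer reporter that remains active, so dependence has to be judged from product size. Your gradient has removed the free aminoacyl-tRNAs and elongation factors needed to continue. You can therefore measure release in the usual way.

1. Divide one preparation of complexes among buffer alone, eRF1 alone, and eRF1 with eRF3. Include a trusted batch of factors if you have one. Match the temperature, GTP, free magnesium and storage buffer throughout.

2. Take a zero sample and then add the factors. Sample closely during the first minute or two, because release can be fast, and continue to twenty minutes.

3. Quench each sample immediately. Separate free peptide from peptidyl-tRNA by your established procedure, and count both fractions.

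4. Calculate the fraction released as free counts divided by the sum of free and tRNA-bound counts.

5. Plot the buffer control beside the other curves. It measures spontaneous hydrolysis and any carried-over release activity. If it rises quickly, check the pH and test the complexes for contamination.

6. Repeat with independent preparations, and compare rates as well as endpoints. A partly inactive batch may eventually reach the same plateau as a good one.

Working factors should release peptide well above background, and eRF3 with GTP should accelerate release by eRF1. You can report that as factor-dependent termination without searching for extended proteins.

Labs differ on how much readthrough occurs even in complete mixtures. If you later move to long reporter reactions, check that separately by comparing product sizes with and without the factors.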